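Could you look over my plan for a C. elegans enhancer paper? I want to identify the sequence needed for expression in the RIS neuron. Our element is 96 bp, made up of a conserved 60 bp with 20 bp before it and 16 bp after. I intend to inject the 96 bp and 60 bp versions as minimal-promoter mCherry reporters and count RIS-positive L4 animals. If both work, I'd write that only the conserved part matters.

Shortening an element until only a working core remains is standard, but it can hide a requirement for what you removed. The twk-16 core still labels its target, dimly and alongside many other neurons, while the full-length element goes dark if either flank is substituted. The reason isn't established, nor is it clear that other enhancers do this. One extra plasmid lets you check yours.

Make a 96 bp version with both the 20 bp and 16 bp segments replaced, preserving their lengths and base composition. Use the same backbone for all three reporters. Keep a minimum of three lines apiece, chosen by the co-injection marker without looking at mCherry. Count labeling outside RIS as well as in it, and treat variation between lines as your threshold for a real difference.

If the three are indistinguishable, use the core in this reporter. If both edits weaken labeling or specificity similarly, keep the flanks. If the edits give different answers, drop your proposed sentence and replace each flank separately within the 96 bp element.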